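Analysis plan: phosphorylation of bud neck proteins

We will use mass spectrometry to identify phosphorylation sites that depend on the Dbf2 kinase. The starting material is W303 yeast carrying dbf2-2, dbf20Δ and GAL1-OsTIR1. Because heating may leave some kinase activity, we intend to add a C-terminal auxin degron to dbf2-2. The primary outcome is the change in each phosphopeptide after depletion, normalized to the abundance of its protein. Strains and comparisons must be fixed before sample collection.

We will introduce the dominant allele CDC14-TAB6-1 before tagging. Direct tagging would yield no valid strain, because one or three miniAID repeats kill dbf2-2 dbf20Δ cells even without induction. The bypass loosens nucleolar anchoring of Cdc14, downstream of Dbf2, and restores growth. We will then add 3×miniAID, accept clones that stop proliferating only on galactose plus auxin, and confirm depletion by western blot. Since deregulated Cdc14 can itself change phosphorylation, every control will carry the bypass, with temperature, sugar, auxin and cell-cycle stage matched.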